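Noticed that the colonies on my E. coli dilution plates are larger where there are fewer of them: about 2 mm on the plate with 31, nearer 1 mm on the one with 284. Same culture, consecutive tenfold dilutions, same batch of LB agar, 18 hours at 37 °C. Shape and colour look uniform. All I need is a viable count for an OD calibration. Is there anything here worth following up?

No, this is normal. Crowded colonies compete for nutrients and accumulate waste products, so they stay smaller. Your counts also agree well: 31 at the higher dilution predicts about 310 on the other plate, and 284 is comfortably within counting error.

Use both plates by adding the counts and dividing by the total volume of original culture plated. With equal plating volumes, that is 315 divided by 1.1, or about 286 colonies at the less dilute step. Divide by the volume plated in mL and multiply by that dilution factor to get CFU/mL.

For the calibration, plate two or three replicates per point and dilute samples to read below an OD600 of about 0.5. Use the same medium, growth phase and instrument as in your experiments, since each changes the number of cells per OD unit.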